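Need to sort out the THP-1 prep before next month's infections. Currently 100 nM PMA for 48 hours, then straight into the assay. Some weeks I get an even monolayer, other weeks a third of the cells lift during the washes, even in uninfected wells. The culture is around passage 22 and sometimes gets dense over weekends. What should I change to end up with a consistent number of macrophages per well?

I'd start by adding a rest after the PMA and tightening up the stock culture. Weekend overgrowth is the likeliest reason for the variation, because crowded THP-1 cells differentiate unevenly. Thaw an early vial now, test it for mycoplasma, and keep it between 2 and 8 × 10^5 cells/mL, splitting to 2 × 10^5 on Fridays. Use one serum lot, and don't plate from a flask that has passed 10^6/mL.

Seed cells that are at least 95% viable at 2.5 × 10^5 per well in 24-well plates, or 5 × 10^4 in 96-well plates. Give them 25 to 50 nM PMA for 48 hours, then 24 hours in PMA-free medium so that the acute activation subsides. Keep PMA in single-use DMSO aliquots at minus 20, in the dark, since deteriorating stock also causes patchy attachment.

Wash with warm medium or PBS containing calcium and magnesium, pipetting down the wall and avoiding vacuum aspiration. If cells still lift, coat the wells with poly-D-lysine or extend the PMA to 72 hours.

Before next month, compare 25, 50 and 100 nM through a mock infection, counting nuclei before and after washing. Choose the lowest dose that retains about 90%. On infection days, count two spare washed wells and calculate the MOI from those.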